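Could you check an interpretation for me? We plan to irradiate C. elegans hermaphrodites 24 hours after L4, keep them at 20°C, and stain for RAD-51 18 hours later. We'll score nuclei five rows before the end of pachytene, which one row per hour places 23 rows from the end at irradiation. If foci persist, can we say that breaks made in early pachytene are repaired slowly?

Your stage assignment uses an average for a long journey to describe only its last part. A rule drawn from one population builds in that population's behaviour, and makes any other seem more like it than it is. RNA folding software offers an example. A model trained on pairs of diverged sequences can predict too much base pairing in identical ones, probably because it still treats conservation as evidence of pairing.

Your rule comes from labelled nuclei followed from meiotic entry, so it includes fast early movement that your nuclei have left behind. It puts their starting point too far back, and you would attribute to early pachytene the fate of breaks made in mid-pachytene.

Nuclei slow from about 1.2 rows per hour early on to 0.79 from 20 rows before pachytene ends, and 0.57 over the last 12. Working backward, rows 5 to 12 use about 12 hours, and the remaining six reach only row 16 or 17. To sample row 23, wait about 26 hours, but even that row is only about halfway through pachytene at this age, so early pachytene needs a longer wait still. Assign stages using age-matched gonads at both irradiation and dissection. Since irradiation may itself alter progression, measure the local rates in irradiated worms by following photoconverted bands for ten hours.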